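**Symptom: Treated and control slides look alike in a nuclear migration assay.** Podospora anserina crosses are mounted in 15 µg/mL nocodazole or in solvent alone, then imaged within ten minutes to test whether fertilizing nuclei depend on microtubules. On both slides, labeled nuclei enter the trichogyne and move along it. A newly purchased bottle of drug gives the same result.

Raise the dose to 350 µM (105 µg/mL) and confirm it with a tubulin reporter. Your current dose is only about 50 µM, a yeast concentration, and Podospora bundles can endure 175 µM and may keep transporting nuclei. Use 10.5 µL of a 10 mg/mL DMSO stock per mL of final mounting medium, with equal solvent in controls. Titrate downward in roughly twofold steps to 30 µM, and keep the lowest dose that empties trichogynes of bundles before imaging. Do not skip this check, because data are scarce and results vary among laboratories.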